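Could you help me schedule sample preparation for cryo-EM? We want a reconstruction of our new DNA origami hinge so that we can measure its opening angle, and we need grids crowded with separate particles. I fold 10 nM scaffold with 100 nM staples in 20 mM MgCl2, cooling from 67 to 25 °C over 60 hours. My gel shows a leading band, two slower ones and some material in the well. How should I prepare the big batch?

Shorten the anneal to the hinge's own folding window before scaling up. Folding may need only 1–4 hours, and the remaining warm time probably turns usable particles into your slower bands. Denature an aliquot, then follow its static light scattering while cooling in 1 °C steps of 30 minutes. Note where intensity jumps and how long it takes to level off. Give the batch 15 minutes at 67 °C, those steps for those times, and rapid cooling to 4 °C. Designs vary, so confirm by gel and imaging before freezing grids.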